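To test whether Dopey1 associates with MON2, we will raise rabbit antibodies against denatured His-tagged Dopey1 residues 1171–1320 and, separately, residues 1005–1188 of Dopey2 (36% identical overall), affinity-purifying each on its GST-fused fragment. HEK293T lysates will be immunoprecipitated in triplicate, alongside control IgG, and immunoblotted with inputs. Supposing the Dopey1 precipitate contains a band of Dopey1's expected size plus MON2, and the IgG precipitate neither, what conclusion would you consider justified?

I start with what the MON2 band reports, which is that MON2 came down with something in the anti-Dopey1 preparation. If it merely stuck to beads or rabbit immunoglobulin, I would expect it in the IgG lane too. Antibody chains run far below these large proteins, so they are unlikely to imitate either band.

Could the antibody be capturing Dopey2, with MON2 attached to that? The paralogues are close enough in size that migration alone would not fully reassure me. But cross-reaction needs shared epitopes within this particular 150-residue fragment, and 36% overall identity makes long identical stretches unlikely unless the region is unusually conserved. Purification on the GST fusion also removes most antibodies against the His tag and bacterial contaminants. I would align the fragment with Dopey2 and probe the precipitate with the Dopey2 antibody, but I expect little cross-capture. Direct recognition of unrelated MON2 would require a further coincidence.

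I also wonder whether antibodies raised against denatured protein would recognize native Dopey1. That could have explained an empty precipitate, but recovering a band of the expected size largely answers it.

I would conclude that endogenous MON2 co-immunoprecipitates with Dopey1, supporting their association in HEK293T lysates. This does not show direct binding, where in the cell they meet, or that most of either protein is in the complex. Loss of both bands from the precipitate after Dopey1 depletion would be the strongest confirmation, but the association is a justified reading as it stands.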